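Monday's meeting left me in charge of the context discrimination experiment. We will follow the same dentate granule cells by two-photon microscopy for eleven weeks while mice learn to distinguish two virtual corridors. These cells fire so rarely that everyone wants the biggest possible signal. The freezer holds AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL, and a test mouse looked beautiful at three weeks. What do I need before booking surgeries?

I need a different virus. Strongly expressed jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, usually peaking six to eight weeks after injection, so our beautiful early movie settles nothing. Rising excitability could even look like learning. I will order GCaMP6f, which rarely does this, and accept missing small events. Then I will pilot dilutions in implanted mice for all eleven weeks, recording 24–48 hours of EEG, EMG and video weekly alongside GFP controls. I will take the lowest usable dose. Evidence is limited, so even GCaMP6f gets checked.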